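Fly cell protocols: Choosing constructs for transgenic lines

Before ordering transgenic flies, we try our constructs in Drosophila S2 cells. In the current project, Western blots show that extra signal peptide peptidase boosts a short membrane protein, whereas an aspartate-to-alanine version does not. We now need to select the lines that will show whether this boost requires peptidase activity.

Include an inactive construct that still has both catalytic aspartates, and measure its binding before ordering flies.

1. Screen several PAL-motif substitutions against an established substrate. You need one that cuts nothing detectable yet is normally expressed and localized. Aspartate replacements cannot do this job, because they may also release a partner that the enzyme protects without cutting.
2. Transfect it alongside vector, wild type and each aspartate mutant. Add an active mutant altered near an aspartate to reveal local disturbance.
3. Express normalized levels as R = (mutant − vector)/(wild type − vector), with replicate uncertainty, to show how much boost survives.
4. Pull down the short protein and divide bound peptidase by target recovered, so unequal abundance cannot mislead you.
5. Read both measurements together. An inactive construct with R near one shows that cleavage is dispensable. Loss of the boost in every inactive mutant supports proteolysis if binding persists, and settles nothing if binding disappears.
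6. Take the PAL construct into flies too. This behavior is documented for only one protease and partner, so yours needs its own check.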